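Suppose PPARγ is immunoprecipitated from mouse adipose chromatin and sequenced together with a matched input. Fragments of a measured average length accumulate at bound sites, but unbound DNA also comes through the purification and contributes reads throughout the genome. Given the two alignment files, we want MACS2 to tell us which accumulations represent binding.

A pileup is significant only relative to estimated background. MACS2 uses λ = max(genome-wide rate, local rates), taking local rates from the input or, without one, from the surrounding 10 kb of ChIP. Input that underestimates background therefore lowers λ and admits noise. To isolate those calls, run with and without input, holding `--nomodel --extsize` at the measured length. Noise should barely exceed its ChIP flanks and carry motifs about as often as matched random regions. If the added peaks mostly look like that, use the no-control calls, excluding obvious input pileups. Otherwise, retain the input. Empirical support is slim, so inspect each dataset.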